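A neurophysiologist would naturally assume that a nitric oxide donor which excites an isolated snail neuron will also excite it in the ganglion. It can do almost nothing. The tissue makes its own nitric oxide, probably enough to saturate the response. An untreated preparation, then, may be receiving the treatment already.

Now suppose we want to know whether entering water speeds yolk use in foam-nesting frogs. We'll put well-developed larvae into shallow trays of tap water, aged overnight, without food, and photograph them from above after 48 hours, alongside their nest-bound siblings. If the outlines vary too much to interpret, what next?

Again we have defined a condition by what we withhold, although the neighbourhood may provide it. The tray is our ganglion, and microbes or debris may be our ambient messenger. Only the swimmers can reach them, so we risk crediting yolk with growth from food. And we have no enzyme to inhibit here, so we begin by looking.

Turn the animals over. Within two days, unfed larvae in clear water can have full guts and feces, while their siblings are still stuffed with yolk. Inspect both groups microscopically at matched ages, beginning at transfer, and record yolk, foreign contents and feces separately. Unless the size advantage comes before the foreign material, report both yolk use and feeding as possible causes.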